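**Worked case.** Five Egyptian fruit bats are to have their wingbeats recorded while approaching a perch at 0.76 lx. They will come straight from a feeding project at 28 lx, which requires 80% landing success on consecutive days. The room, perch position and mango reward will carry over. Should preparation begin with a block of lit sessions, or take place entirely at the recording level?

Training wholly under sparse test conditions can fail when an animal needs more cues to acquire a task than to repeat it. Thus naive Egyptian fruit bats may never locate a perch in dim light, probably because they learn a room visually.

That difficulty, however, requires a layout still to be learned. These five will arrive having mastered this very perch in good light, so another lit block would repeat completed work.

Train at 0.76 lx from the first session. Leave the layout alone, vary the release point, and count landings that follow several approaches as successes. Begin recording each bat once it scores 80% on two consecutive days.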